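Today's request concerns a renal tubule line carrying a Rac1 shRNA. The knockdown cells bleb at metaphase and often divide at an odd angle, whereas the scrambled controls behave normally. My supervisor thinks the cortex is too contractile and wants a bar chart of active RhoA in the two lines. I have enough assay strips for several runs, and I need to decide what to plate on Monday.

Most people would serum-starve both lines and compare their lysates. That would deplete G2 cells, where an excess of RhoA may be confined. Even growing cultures contain so few G2 cells that a real increase can disappear into assay noise.

I will keep serum constant and plate three subconfluent dishes per line, timed to finish together. One gets vehicle. Another gets two 16–18 hour blocks in 2 mM thymidine, separated by an 8–9 hour release, for G1/S. The crucial dish gets roughly 9 µM RO-3306 for 16–20 hours, for G2. A DNA-content pilot should first establish similar enrichment without death.

I must harvest G2 dishes straight from the block, because the lines may enter mitosis at different speeds. After cold lysis and protein matching, I will measure active RhoA, total RhoA and myosin phosphorylation. My chart will compare the lines within each condition over three independent runs.

The G2 pattern is not established across cell types, so the other bars will help show whether ours follows it.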